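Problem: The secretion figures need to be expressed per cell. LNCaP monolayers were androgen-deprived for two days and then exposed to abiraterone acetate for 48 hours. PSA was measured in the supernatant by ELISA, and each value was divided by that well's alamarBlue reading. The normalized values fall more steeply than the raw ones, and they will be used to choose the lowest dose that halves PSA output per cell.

Replace the denominator before choosing a dose. Abiraterone acetate can raise alamarBlue fluorescence dose-dependently while DNA and ATP remain level or decline slightly. Dividing by that signal exaggerates PSA suppression and can select too low a dose. Cell-free blanks will miss this.

Divide PSA by DNA content or cell counts from matched wells instead. Because the evidence is limited, check your own culture: express blank-subtracted readings as fractions of stripped-serum vehicle and calculate R = relative fluorescence / relative DNA. Multiplying your old vehicle-relative PSA values by R corrects them.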